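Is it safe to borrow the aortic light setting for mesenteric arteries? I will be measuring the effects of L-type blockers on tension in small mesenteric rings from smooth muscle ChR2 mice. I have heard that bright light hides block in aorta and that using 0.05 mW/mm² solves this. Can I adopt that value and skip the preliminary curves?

No, you need the curves. That setting, and the limit of about 0.1 mW/mm², apply to aorta from one ChR2(H134R) line with nifedipine. Mesenteric arteries need roughly three times as much light to contract, so 0.05 may give you very little force. Simply tripling it does not guarantee that the contraction will remain fully blockable.

Begin by showing that 1 µM nifedipine all but eliminates your arteries' KCl response. Next, compare matched rings with and without it, using seven-minute exposures to 470 nm light. Cover about 0.02 to 7 mW/mm² at the vessel, with plenty of points under 0.2. From the plateau tensions, work out 1 − T(nifedipine)/T(control), and find the highest intensity where block is essentially complete, starting with 95% as the criterion.

A setting above 0.1 also requires stable intracellular pH, because minutes of such light make isolated aortic cells more alkaline.

Calibrate first, then test your drugs within the mesenteric ceiling, keeping nifedipine as the positive control.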